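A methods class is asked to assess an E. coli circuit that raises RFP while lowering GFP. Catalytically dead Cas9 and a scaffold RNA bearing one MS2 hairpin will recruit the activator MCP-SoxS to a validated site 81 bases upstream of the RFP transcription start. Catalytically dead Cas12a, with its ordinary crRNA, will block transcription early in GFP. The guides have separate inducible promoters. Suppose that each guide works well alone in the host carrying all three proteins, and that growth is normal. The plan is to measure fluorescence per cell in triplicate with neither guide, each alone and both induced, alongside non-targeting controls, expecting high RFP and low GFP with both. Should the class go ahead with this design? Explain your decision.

What the class will record is red and green fluorescence per cell. For those values to mean activation and repression, each guide has to be made, load into its own protein, reach its target and change transcription, and protein levels have to follow. Each guide works alone with all three proteins present, so I only need to look for something that changes when both are induced.

Could the guides compete for a protein? That would worry me if both used dead Cas9, since inducing one could take protein from the other, although results are mixed on whether that suppresses activation. Here Cas9 and Cas12a recognize different RNA structures, so each guide has its own supply, and I can drop that idea.

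Could the activator end up at GFP and undermine repression? MCP-SoxS is recruited through the MS2 hairpin, which the ordinary crRNA lacks, so it has no specific route there. I know that DNase-dead Cas12a generally keeps its ability to process RNA, so I also wonder about it cutting the scaffold. But that activity recognizes its own repeat, and the scaffold already works in cells containing Cas12a. Bacterial activation is fussy about distance from the promoter, too, but the site at 81 bases is validated, and a second guide does not move it.

Could fluorescence change without the intended regulation? Slower growth would let stable proteins accumulate, but growth is normal. Shutting down GFP might free some ribosomes and lift RFP, while making more RFP might depress GFP a little. The single-guide conditions show exactly those cross-effects, and the non-targeting controls cover the effects of expressing a guide at all. Existing GFP has to be diluted by division before repression shows, but that applies equally to the crRNA alone, which works.

I am left with no convincing mechanism by which the two working halves would defeat each other. The fold changes may differ somewhat from those with single guides, and the design will measure that. I am quite confident that inducing both will give high RFP and low GFP, and I would have the class go ahead as designed.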